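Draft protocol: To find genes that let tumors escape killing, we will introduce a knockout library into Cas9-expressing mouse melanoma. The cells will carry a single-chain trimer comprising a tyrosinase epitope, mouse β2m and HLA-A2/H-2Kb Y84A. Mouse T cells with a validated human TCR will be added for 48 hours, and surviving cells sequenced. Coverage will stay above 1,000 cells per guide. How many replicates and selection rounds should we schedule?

Comments: Random loss of guides is the usual concern in a screen, but your coverage deals with that.

The schedule depends more on an untested assumption, that a standard construct keeps its function when rebuilt from parts of mixed origin. Such transfers can fail outright, and replication cannot recover an effect that never occurs.

All your antigen-specific selection comes from the trimer. With mouse β2m, the A2/Kb chimera can fail to stimulate a proven TCR whether it carries Y84A or a disulfide trap. The cause is unknown. Guide counts would then reflect growth and nonspecific effects, and real escape genes would appear irrelevant. Settle the target before fixing the numbers:

1. Change to human β2m, native Y84 and H74L (mature numbering). This is the best-supported combination, although the responsible change is unidentified and the evidence covers only one epitope.
2. Assemble the human β2m leader, epitope, 15-residue cysteine-free glycine-serine linker, mature human β2m, 20-residue glycine-serine linker and membrane-anchored heavy chain, in that order. Make an irrelevant-epitope control too.
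3. Check the T-cell batch on peptide-pulsed cells expressing untethered heavy chain, and stain both trimer lines for human β2m.
4. Pilot killing of both lines. If specific killing is absent, alter β2m species and groove residues separately.
5. Introduce the library only once killing is specific, using its strength to set the rounds and its variability to set the replicates.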